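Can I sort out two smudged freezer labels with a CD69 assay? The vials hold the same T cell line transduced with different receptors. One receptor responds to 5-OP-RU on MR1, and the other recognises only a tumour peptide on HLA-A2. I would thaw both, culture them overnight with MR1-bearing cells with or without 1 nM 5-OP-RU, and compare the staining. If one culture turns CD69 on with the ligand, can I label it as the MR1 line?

Yes. Overnight CD69 at a single dose misleads when two receptors both recognise the ligand and you want to compare their sensitivity, because in transduced lines an early gap of about tenfold can disappear by then. Only one of your receptors recognises 5-OP-RU, so there is no weaker responder to be confused with a stronger one. An overnight assay tells you perfectly well whether a receptor responds at all. Run it as planned, and label the culture whose CD69 rises above its no-ligand wells as the MR1 line.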